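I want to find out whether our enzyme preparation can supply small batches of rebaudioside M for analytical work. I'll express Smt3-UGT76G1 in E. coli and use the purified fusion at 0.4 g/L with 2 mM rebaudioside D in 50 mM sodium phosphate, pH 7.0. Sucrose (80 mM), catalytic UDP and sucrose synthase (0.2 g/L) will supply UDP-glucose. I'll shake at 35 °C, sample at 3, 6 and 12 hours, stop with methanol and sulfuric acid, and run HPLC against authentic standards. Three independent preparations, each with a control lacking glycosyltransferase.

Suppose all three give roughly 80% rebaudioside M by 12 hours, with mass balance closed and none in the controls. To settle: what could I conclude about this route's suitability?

Coupled glycosylation with sucrose synthase relies on an accessible acceptor, compatible enzymes and continuous recycling of UDP. Rebaudioside D is an established UGT76G1 substrate, pH 7.0 and 35 °C are reasonable for both enzymes, and the fortyfold sucrose excess favours UDP-glucose supply.

The property least assured here is solubility, since routine HPLC sampling assumes a uniform solution. Rebaudioside D at 2 mM is about 2.3 g/L, and both it and rebaudioside M dissolve poorly in water. Settled solids could distort the apparent conversion, as could hydrolysis during the acid stop. Either would have to remove a substantial share of the glycosides to change the verdict, and a closed mass balance against authentic standards argues against that. The negative controls also show that neither the stop nor the recycling system creates the product.

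The Smt3 tag might alter folding or substrate access relative to untagged enzyme. However, the fusion is the catalyst that will actually be used, so any penalty is already included in the measured 80%. It would matter only for claims about the native enzyme's kinetics.

The route is therefore suitable for small analytical batches, with reproducible conversion across three preparations. It gives about 1.6 mM rebaudioside M in 12 hours, or roughly 2 mg per mL, so a 10 mL reaction should contain about 20 mg before purification. Preparative HPLC should remove the remaining rebaudioside D and reaction components, preferably after a stop without strong acid, with identity and purity confirmed before the material serves as a standard.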